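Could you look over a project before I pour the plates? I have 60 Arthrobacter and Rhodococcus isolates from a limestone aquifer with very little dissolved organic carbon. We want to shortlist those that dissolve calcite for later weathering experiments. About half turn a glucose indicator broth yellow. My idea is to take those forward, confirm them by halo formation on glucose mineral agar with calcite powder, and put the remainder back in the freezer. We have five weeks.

Keep all 60 in the screen, and make your main plate one without added sugar.

Both of your proposed stages depend on glucose. Among Streptomyces from carbon-poor caves, glucose can switch off clearing on minimal agar, so that more than half the dissolvers may be overlooked. It can have the opposite effect on dilute nutrient agar. Acidifying an indicator medium is also no guarantee of clearing carbonate. The evidence for suppression is limited to a different genus, so this plan tests whether it applies to your bacteria.

Start with a base containing 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g fine CaCO₃ per litre. Pour half as it stands and half with glucose at 5 g/l. The second half catches isolates that need sugar.

Should incubator space permit, also pour 1:100 nutrient agar with 2.5 g/l CaCO₃, both with 2 g/l glucose and without. If only one fits, keep the glucose version.

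Spot every isolate onto every medium, whatever its broth colour. Allow four weeks at 28°C, provided your isolates tolerate that temperature, and incubate blank plates with them. Score growth in one column and halos in another.

Shortlist anything that clears at least one medium. That fraction is a minimum estimate, and you should report it with the fraction for each medium. Specify the nitrogen source, as ammonium salts can cause acidification of their own during growth. To see which way glucose acts, compare how many isolates clear the minimal agar only in its absence with how many do so only in its presence.

Label the rest as having no detectable dissolution on the media you name. Whether the positives weather rock in the aquifer will need separate evidence.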